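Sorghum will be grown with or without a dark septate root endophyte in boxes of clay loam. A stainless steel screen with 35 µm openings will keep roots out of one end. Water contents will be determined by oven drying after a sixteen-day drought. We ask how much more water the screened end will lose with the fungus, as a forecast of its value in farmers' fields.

Reviewers often fear that hyphae will upset moisture probes, but oven drying makes that irrelevant. My concern is that the quantity of interest must cross a partition installed for the experimenter's convenience. Such a partition can add resistance of its own. When one treatment has a way around that resistance and the other doesn't, their difference includes a cost that neither would pay in the field.

Water in the uninoculated boxes has to pass from soil to screen to soil, whereas hyphae, if they cross, might provide another route. I would therefore not be surprised by drier soil with the endophyte, even if it offered farmers nothing. I can't predict the size, or be sure of the effect with steel, clay loam and this fungus.

The reason for suspicion is that root-exclusion mesh in drying loam can act as a partial air gap despite close packing, probably because the soil shrinks back. Extra depletion with mycorrhizal fungi may then be no more than undivided soil would allow.

Please add replicate fungus-free cores at the boxes' bulk density, half containing a horizontal piece of screen. Saturate them, allow evaporation from the top, and record weights and potentials 1.25 cm either side of mid-height. A barrier should appear as a larger potential difference across screened cores at similar flux. If it does, use root-side moisture and a retention curve to predict the far end's moisture for both core types. Confirm that controls follow the screened prediction, and judge the endophyte against the unscreened one.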